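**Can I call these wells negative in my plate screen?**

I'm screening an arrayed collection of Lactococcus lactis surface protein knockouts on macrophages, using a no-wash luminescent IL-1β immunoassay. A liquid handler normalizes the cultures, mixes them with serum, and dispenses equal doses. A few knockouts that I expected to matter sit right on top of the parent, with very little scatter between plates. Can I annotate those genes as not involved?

Label them "similar release at equal opsonized input, contribution unresolved." Your robot fixes the number dispensed, while phagocytosis sets the number inside. A weakly stimulating knockout that is eaten more readily after serum treatment can look normal on every plate.

Retest your shortlist beside the parent over a dilution series, both with and without serum. Plate the inputs and check growth in the medium. Spin, wait half an hour, and kill external bacteria for an hour with antibiotics validated for every strain. Wash and lyse one plate for colony counts, backing these up with differential inside/outside staining. Leave its twin in antibiotics, then take luminescence samples and survivor counts from the same wells.

Now plot IL-1β against measured intracellular load, separately for each serum condition, and compare strains where their loads overlap. A knockout that enters more readily but falls below the parent there suggests a masked contribution.

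Don't credit uptake without that comparison or a verified uptake block in both knockout and parent. Some IL-1β release needs no ingestion, and opsonization alone can reduce it.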